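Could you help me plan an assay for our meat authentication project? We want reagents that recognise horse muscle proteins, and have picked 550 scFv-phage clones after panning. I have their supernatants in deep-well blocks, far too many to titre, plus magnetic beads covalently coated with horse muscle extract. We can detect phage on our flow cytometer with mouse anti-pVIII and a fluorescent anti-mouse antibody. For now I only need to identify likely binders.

Your fluorescence will come from two sources: phage held by their scFv, and phage adsorbed nonspecifically. The second grows with culture yield, so conventional washing followed by staining can reward productive nonbinders. The key is to delay washing until after anti-pVIII. Suspended phage probably divert spare antibody from the adsorbed ones, while real binders can still stand out.

1. Pilot it, since the mechanism is unconfirmed and your extract may behave differently. Stain phage displaying no scFv at 10^8 to 10^10/mL, with and without prewashing, plus a positive clone if available. Proceed with whichever baseline varies least.
2. Bind 100 µL of each supernatant to 40 µL of beads (approximately 200 ng protein) at 4°C overnight.
3. Removing nothing, supplement with anti-pVIII to 1 µg/mL. Shake for 60 minutes at room temperature.
4. Spin down, give one PBS wash, and label with about 4 µg/mL secondary.
5. Acquire 10,000 events, and flag geometric means at least twofold above the control series average, an adjustable cutoff.

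Titre and sequence flagged clones, then verify binding and species specificity independently.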